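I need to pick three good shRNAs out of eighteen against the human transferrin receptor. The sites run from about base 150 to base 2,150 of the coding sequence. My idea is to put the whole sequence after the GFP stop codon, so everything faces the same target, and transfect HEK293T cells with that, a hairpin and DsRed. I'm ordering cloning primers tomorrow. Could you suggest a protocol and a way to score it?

Order primers for four or five fragments of 400–650 bp instead. With over 2 kb behind GFP, good hairpins can appear mediocre, and your downstream sites are likely to suffer most. A common reporter can therefore still give the wrong order.

1. Draw boundaries that keep sites near GFP with a few dozen native bases on either side. Skip empty stretches, and overlap neighbours at a shared site.
2. Insert each fragment separately, sense strand forward, straight after the stop codon in one backbone.
3. Transfect each hairpin with its matching construct and DsRed. Baseline brightness varies, so each construct needs empty-vector and non-targeting controls.
4. Run flow at 48 hours, expressing each colour as percentage positive × geometric mean.
5. Divide green and red by their empty-vector values to obtain g and r. Percentage knockdown is 100 × (1 − g/r).
6. Shortlist scores above roughly 75% with r close to one, and verify them on endogenous receptor mRNA.

The size range is a working guide with limited support. If overlapping fragments disagree, retest that site closer to GFP.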